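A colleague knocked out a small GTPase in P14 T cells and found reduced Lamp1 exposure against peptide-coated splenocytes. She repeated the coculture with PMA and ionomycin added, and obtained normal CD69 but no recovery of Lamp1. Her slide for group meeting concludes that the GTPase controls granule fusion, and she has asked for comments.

The conclusion is premature. These drugs replace TCR signals, but vigorous degranulation still relies on integrins engaging the target, so cells that cannot grip or pull could look identical. She should add drug-treated wells without splenocytes and subtract their Lamp1 from that of drug-treated cocultures. If the knockout loses only this difference, contact is the suspect. She should also count, by flow, the share of all T cells bound to targets. Since labs report mixed findings, she should confirm that LFA-1 blockade removes the difference in her controls.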